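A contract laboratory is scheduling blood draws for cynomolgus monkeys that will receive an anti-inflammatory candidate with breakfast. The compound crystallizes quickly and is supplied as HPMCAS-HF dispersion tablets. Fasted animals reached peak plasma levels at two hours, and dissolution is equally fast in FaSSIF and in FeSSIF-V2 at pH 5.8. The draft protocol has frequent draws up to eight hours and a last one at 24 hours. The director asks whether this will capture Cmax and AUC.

**1. Do these profiles justify the schedule?**

No. Fed monkeys have intestinal pH around 5–6, and good release at 5.8 can conceal undissolved polymer and crystallizing drug at 5.0–5.5.

**2. What should be measured first?**

Follow five-hour release at pH 5.0, 5.5, 5.8 and 6.0 alongside crystalline drug, then check leftover solids for crystals.

**3. Which result would make late draws critical?**

Release stalling near crystalline solubility at 5.0–5.5, with crystals, warns of reduced exposure peaking much later. The screen cannot predict when, so add draws between 8 and 24 hours and continue to 48.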